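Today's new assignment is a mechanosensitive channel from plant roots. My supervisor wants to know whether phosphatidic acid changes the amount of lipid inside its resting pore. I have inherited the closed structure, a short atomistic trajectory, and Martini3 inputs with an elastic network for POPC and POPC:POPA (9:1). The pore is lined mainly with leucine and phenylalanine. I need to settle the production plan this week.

The usual route would be to solvate both systems, run them and subtract the lipid counts, but that leaves the model to choose the pore's hydration. Such a greasy pore may dewet atomistically and still stay wet in Martini3, perhaps because the network stops it narrowing. I could then see little entry and a POPA effect that would vanish in the dry state. Unless I can establish that this resting pore stays hydrated, I need both conditions.

1. I will build each membrane with a wet and a dry pore, matching everything else.

2. For the dry builds, I will remove cavity water and apply V = ½k(R − r)² to water only, with zero potential beyond R. Here r is distance from the cavity centre, defined by a ring of pore-lining backbone beads. A radius of 1.1 nm suits BK channels, but I must tune R and k in short runs until only my cavity stays empty.

3. In GROMACS, this means a spherical flat-bottomed position restraint with a negative radius and every water's reference coordinates at the centre. Because the sphere stays put, both conditions get backbone restraints of about 1 kJ/mol/nm² and an alignment check.

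4. I will gather tens of microseconds per condition, with independently built replicas for error bars.

5. Within a cylinder fitted to the cavity, I will count water, headgroup beads, tail beads and distinct lipids.

6. Multiplying beads by about four will let me compare waters and lipid heavy atoms with the atomistic trajectory. A few wet headgroups will not count as block.

7. I will report the POPA effect twice, tentatively treating wet as intermediate and dry as fully closed. Blaming charge would require a suitably matched neutral control.

The basis for this is one channel and one network, so my own water counts matter. Forced drying will reveal neither the frequency of dewetting nor the accompanying protein motions.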